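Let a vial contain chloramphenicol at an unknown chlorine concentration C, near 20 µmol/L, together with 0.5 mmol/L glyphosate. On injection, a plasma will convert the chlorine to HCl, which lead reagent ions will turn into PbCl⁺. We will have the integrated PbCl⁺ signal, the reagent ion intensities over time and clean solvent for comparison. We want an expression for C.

The usual correction divides area by the reagent fraction surviving at the apex, assuming chlorine area falls equally. Here those fractions are roughly 0.7 and 0.9, giving about 1.3C.

Instead, write area as A = kC + b, with sensitivity k and blank b. Adding 20 µmol/L chlorine gives A′ = k(C + 20) + b. Thus k = (A′ − A)/20, whatever chlorine was already present. Repeat in solvent to obtain k₀, and k/k₀ measures the surviving response directly, though improved accuracy over scaling is unconfirmed. Measure b from a glyphosate-only blank and report C = (A − b)/k.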